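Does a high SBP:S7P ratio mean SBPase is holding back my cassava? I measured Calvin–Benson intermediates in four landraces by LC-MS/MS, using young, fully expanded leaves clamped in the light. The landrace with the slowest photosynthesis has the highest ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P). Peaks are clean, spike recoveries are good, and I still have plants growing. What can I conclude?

First measure how much of the SBP becomes labelled in ¹³CO₂, in every landrace. In cassava, around half may stay unlabelled, roughly doubling the ratio and exaggerating restriction at SBPase. It could be a separate pool or a compound with the same retention, mass and fragments. Clean peaks, good recoveries and labelled standards rule out neither. Variation among cultivars and conditions is untested, so you cannot simply halve your values or expect the error to cancel.

1. Supply leaves with humidified air containing ¹³CO₂ at ambient concentration, keeping growth light and temperature. Freeze-clamp without shading at times from ten seconds to sixty minutes. Take unlabelled controls too.

2. Quantify every isotopologue of SBP, S7P and the other intermediates, and correct for natural abundance. Enrichment is E = Σ(i × mᵢ)/n, where mᵢ is the fraction with i labelled carbons and n is the carbon number, seven for this pair.

3. Inspect the plateaus. Most intermediates should reach about three-quarters enrichment or more. If SBP does likewise, use its total. If much stays unlabelled while its product S7P labels strongly, you have signal from outside the cycle. If everything is low, check gas delivery and photosynthesis.

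4. Estimate each active fraction as f ≈ 1 − m₀ at plateau. Cross-check against E divided by the enrichment of well-labelled intermediates. Report (SBP × f_SBP)/(S7P × f_S7P) beside the raw ratio. This is a reasoned estimate, which assumes the active pool is fully replaced and the rest never labels.

5. Compare whole profiles with and without SBP, trusting what survives both. Use leaves harvested under comparably limiting light, and normalise by fresh weight, chlorophyll, protein and carbon share (amount times carbon number, over the sum of those products). None of these repairs the ratio, which remains unvalidated without labelling.

If your slow landrace still ranks highest, that suggests a different balance between enzymes. To show that SBPase controls flux, alter its activity and measure assimilation.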